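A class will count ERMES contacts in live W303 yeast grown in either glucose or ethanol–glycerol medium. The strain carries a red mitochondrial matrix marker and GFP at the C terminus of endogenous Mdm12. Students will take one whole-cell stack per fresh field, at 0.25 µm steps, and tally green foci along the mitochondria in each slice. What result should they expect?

Photobleaching is the familiar worry, but a single stack from each fresh field gives it little chance to accumulate.

A subtler issue is that spots of one protein stand for an entire structure. Such counts run high whenever the protein also gathers elsewhere and nothing distinguishes the two kinds of spot. This happens with the ER-anchored subunit Mmm1. When it is C-terminally tagged, roughly one cell in four has foci remote from mitochondria and devoid of detectable partners, although growth and mean counts can appear normal.

This class, however, is imaging Mdm12 and counting along labelled mitochondria. That is an appropriate reporter for this strain and these media, and a focus lying elsewhere wouldn't enter the tally. The students should proceed as planned, including foci that sit beside the matrix signal, since ERMES lies on the organelle's surface. They can expect about 5.5 per cell in glucose and about nine in ethanol–glycerol.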